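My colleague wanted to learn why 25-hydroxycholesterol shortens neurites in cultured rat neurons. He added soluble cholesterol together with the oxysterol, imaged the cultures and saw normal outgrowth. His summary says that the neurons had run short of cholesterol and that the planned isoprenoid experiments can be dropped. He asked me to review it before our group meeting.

Reading rescue as replacement assumes that synthesis remained repressed, which he never checked. Soluble cholesterol can revive the SREBP-2 targets that 25-hydroxycholesterol suppresses, although neurons need their own test. He should measure Ldlr, Hmgcs1, Fdft1 and Dhcr7 by qPCR with vehicle, each sterol and especially both together, normalising to a reference gene and each preparation's vehicle. Continued repression would support his reading. Restored expression would mean that he may have cancelled the inhibition, bringing isoprenoids back as well, so those experiments should stay in the plan.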